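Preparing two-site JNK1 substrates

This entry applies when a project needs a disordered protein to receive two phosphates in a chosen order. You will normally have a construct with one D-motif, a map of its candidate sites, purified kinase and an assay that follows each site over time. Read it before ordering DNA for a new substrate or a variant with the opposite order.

Each site's side of the D-motif matters much more than its exact spacing.

1. Place both about 13 to 43 residues downstream, where distance matters little. Upstream sites may never finish.
2. Use serine early and threonine late, each before proline, because JNK1 prefers serine.
3. Match the flanks, because they can override that preference.
4. Exchange acceptors to reverse the order, since respacing alone achieves little.
5. Fit p(t) = 1 − exp(−kt) for both sites in each construct to confirm the order, because results from other labs are mixed.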